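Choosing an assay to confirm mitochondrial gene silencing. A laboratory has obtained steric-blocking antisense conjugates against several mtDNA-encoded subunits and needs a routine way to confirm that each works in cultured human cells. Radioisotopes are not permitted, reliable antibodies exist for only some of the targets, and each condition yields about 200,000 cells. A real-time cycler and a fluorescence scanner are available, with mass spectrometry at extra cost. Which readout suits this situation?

The best routine readout is nonradioactive labelling of newly made mitochondrial proteins, using the methionine analogue homopropargylglycine (HPG), click chemistry and in-gel fluorescence. It measures translation directly, needs no target antibodies and shows the other mitochondrial products in the same lane as a specificity check. RT-qPCR alone cannot confirm activity, because steric blockers need not change transcript abundance. A morpholino blocking the 5′ end of COX1 mRNA can strongly lower that transcript, but RNA responses to translation inhibition vary among targets and systems, so check any fall against labelling in your cells before relying on it.

As a starting point, treat for 24 hours, wash into methionine-free medium and block cytosolic translation with about 100 µg/mL emetine or anisomycin for 15 to 30 minutes. Add 100 to 500 µM HPG for one to two hours with the inhibitor still present. Lyse in a small volume without EDTA or DTT, attach a fluorescent azide by copper-catalysed click chemistry and remove free dye. Run a Tricine or gradient gel, warming samples to 37 °C because boiling aggregates these hydrophobic proteins.

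Include a nontargeting conjugate, a sample without HPG and a chloramphenicol-treated sample, in which genuine mitochondrial bands should disappear. Quantify each target against total protein and the other mitochondrial bands across three independent experiments. Selective, dose-dependent loss of the expected band is the result to look for.

Sensitivity may be marginal with 200,000 cells, so test that input on untreated cells first. Use whole-cell lysate to avoid losses during mitochondrial isolation, and pool wells if necessary.

Where a good antibody exists, immunoblotting after three to four days is a simpler alternative, since existing protein needs time to turn over. Reserve targeted mass spectrometry, ideally with a stable isotope pulse, for faint or overlapping bands, checking first that the subunit yields detectable peptides.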